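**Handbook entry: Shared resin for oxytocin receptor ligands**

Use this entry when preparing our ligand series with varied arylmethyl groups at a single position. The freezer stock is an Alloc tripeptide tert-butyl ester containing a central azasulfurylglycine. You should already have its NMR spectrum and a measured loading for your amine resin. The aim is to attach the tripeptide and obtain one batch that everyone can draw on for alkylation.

Most people would simply cleave the ester and couple, but this can attach mostly the N-terminal residue alone.

1. Install Fmoc on the sulfonyl-bound hydrazide nitrogen with Fmoc-OSu and sodium carbonate, because blocking it prevents fragmentation during activation.
2. Expose the acid with TFA, which spares both carbamates, and couple using DIC/HOBt.
3. Cap now, while that nitrogen cannot be acetylated.
4. Check a cleaved sample by LC-MS, since Kaiser tests miss deletions and few sequences have been explored.
5. Treat with piperidine to open the alkylation site. Alloc keeps the N-terminus from reacting.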